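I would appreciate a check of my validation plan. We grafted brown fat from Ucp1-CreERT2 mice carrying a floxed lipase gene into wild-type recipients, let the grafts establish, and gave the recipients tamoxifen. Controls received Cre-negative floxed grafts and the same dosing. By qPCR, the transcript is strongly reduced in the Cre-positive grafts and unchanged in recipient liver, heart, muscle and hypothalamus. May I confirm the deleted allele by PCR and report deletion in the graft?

Yes, go ahead. When a whole mouse carries Ucp1-CreERT2, a small fraction of choroid plexus cells can recombine without any sign in a routine tissue panel. That possibility, though it rests on limited evidence, justifies naming the site and surveying a reporter cross before choosing tissues. Your recipients are wild type, however, so their choroid plexus and other organs contain neither Cre nor a floxed allele. They need no reporter survey. Run the deletion PCR on both groups of grafts, present it beside the qPCR, and report graft deletion as planned.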